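A bright spine on a PET scan might suggest that injected, radiolabelled cells have settled there. Much of the signal can be metal released by dead cells and deposited in bone. A metal-binding drug, given beforehand and throughout imaging, helps to excrete it. The general point is that uncleared label goes on being counted after its carrier has gone.

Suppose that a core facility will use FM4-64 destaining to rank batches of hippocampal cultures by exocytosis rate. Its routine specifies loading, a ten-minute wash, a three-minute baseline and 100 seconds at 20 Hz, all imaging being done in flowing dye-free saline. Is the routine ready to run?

Look for a persistent label being used to track something that changes. Unless the label is removed as the change happens, the original state will seem to last too long.

| Part | PET scan | Destaining |
|---|---|---|
| Label | Radioactive metal | FM4-64 |
| Meant to show | Living cells | Vesicles yet to fuse |
| Event | Cell death | Fusion |
| Label persists in | Bone | Retrieved membrane |
| Overestimate | Cells present | Vesicles unused |

Rates may thus come out low, and a batch that retains more dye could be wrongly ranked as less active.

The routine needs amending, since dye has to escape before retrieval and flow alone may not achieve that.

- Add about 1 mM Advasep-7 or Captisol, both β-cyclodextrin dye scavengers, to the wash.
- Keep it flowing during baseline and stimulation, because each fusion exposes fresh dye.
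- Compare runs with and without it, as the benefit varies from lab to lab.
- Confirm that faster-dissociating FM2-10, with scavenger, destains no faster. If it is faster, improve clearance before ranking batches.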